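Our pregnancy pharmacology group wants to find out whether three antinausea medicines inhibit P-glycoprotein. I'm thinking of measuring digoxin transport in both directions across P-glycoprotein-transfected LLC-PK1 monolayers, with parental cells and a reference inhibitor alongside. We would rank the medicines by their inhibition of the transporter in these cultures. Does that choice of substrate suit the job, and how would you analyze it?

Digoxin's value as a probe depends on the barrier it crosses. It largely misses P-glycoprotein in the placenta of late-pregnant FVB mice, where deletion leaves fetal-to-maternal ratios almost unaltered. Your barrier is a transfected LLC-PK1 kidney monolayer, in which digoxin reports the pump well.

For each condition, divide basolateral-to-apical permeability by apical-to-basolateral permeability. Inhibition will pull this efflux ratio toward the parental-cell value. Run a concentration series of each medicine with digoxin as you intended, and rank them by the concentration that halves pump-dependent transport.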